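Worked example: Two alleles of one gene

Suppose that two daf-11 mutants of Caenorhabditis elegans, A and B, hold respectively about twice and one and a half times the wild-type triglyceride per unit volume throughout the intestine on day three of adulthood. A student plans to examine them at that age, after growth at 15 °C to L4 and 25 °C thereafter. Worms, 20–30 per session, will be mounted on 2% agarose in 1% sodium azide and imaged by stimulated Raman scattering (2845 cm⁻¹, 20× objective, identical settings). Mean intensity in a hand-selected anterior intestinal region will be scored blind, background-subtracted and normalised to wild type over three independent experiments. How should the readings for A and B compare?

A should read higher than B, with both above wild type. The 2845 cm⁻¹ signal comes mainly from CH₂ groups in lipid chains and scales linearly with their concentration, so the expected values are near 2 and 1.5.

Could other sources of CH₂ undo this? Proteins and membranes also contribute, and subtracting an off-worm background does not remove them. To reverse the order, however, B would need a large excess of such material, and nothing suggests that. Lipid droplets dominate the intestinal signal, so a modest shared baseline only pulls both ratios slightly towards 1.

The ranking therefore holds, with A reading roughly 30% higher than B.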